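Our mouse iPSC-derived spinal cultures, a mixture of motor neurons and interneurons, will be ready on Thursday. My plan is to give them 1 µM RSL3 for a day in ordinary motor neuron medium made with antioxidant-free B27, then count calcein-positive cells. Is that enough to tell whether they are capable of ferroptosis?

Ordinary motor neuron medium usually carries β-mercaptoethanol (BME), which keeps these cultures alive under RSL3 even with that B27. Survivors could therefore be mistaken for resistant cells.

Not every lab sees the same effect, so test sister wells with and without BME. Swap all the medium, using matching drug dilutions that run twofold from 2 µM to under 1 nM. Give both sets vehicle, blank and RSL3 plus 1 µM ferrostatin-1 wells. If BME blunts killing at 24 hours and ferrostatin-1 saves the BME-free cells, exclude BME from future RSL3 treatments.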